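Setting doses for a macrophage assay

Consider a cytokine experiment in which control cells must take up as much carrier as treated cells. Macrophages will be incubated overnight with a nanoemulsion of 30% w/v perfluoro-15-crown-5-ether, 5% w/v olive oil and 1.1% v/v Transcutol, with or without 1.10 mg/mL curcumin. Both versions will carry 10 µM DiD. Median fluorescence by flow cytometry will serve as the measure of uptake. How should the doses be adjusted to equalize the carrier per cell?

Adjusting doses until the medians agree could overload the treated cells. The curcumin version of this DiD emulsion can be the weaker emitter, despite well-separated spectral peaks, so equal fluorescence need not mean equal uptake. DiR emulsions are similarly bright with and without the drug. These observations are sparse and come from cell-free material.

Test DiR by making two or more batches of each version on the same day from one stock. Store them identically, then compare them on one plate, undiluted and at 1:2, 1:4, 1:8 and 1:16 in water. Their signal ratio should be 1 within batch variation. Assess heat separately against refrigerated samples, as both labels weaken over 72 hours at 37 °C.

Why would DiD be dimmer? The cause is unknown. Curcumin might quench it because their spectra lie closer together than curcumin's and DiR's. Alternatively, the dimmer batch might contain less intact dye, through curcumin or through accidents of preparation or storage. The comparison is useful in either case. Label with DiR, and adjust doses only after it passes.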